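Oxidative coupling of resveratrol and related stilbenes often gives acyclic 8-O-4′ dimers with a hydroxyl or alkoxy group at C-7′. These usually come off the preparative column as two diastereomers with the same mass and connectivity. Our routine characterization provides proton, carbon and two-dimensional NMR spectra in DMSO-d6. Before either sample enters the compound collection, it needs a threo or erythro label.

Most people first check the H-7′/H-8′ coupling, but in DMSO-d6 both alcohols give just over 6 Hz. Couplings and ROE fail for the ethers too.

1. Record both carbon spectra under identical conditions, because the differences are small.
2. Locate C-7′ and C-8′ by HSQC and HMBC, because their order reverses in ethers.
3. Provisionally label as threo the isomer with both carbons about 0.5–1 ppm higher.
4. Check in acetone-d6, where the alcohols' couplings separate to roughly 7 Hz (threo) and 6 Hz (erythro). This check is untested for ethers.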